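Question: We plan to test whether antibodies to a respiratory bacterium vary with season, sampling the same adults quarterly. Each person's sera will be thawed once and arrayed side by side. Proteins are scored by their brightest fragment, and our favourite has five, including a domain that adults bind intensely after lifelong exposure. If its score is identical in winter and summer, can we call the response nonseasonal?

Best answer: Run-to-run variation would be most people's objection, and side-by-side processing answers it.

Mine is that you're looking for fluctuation through an extreme value. An extreme reflects just one contributor, and if that contributor is pinned in place, everything lower can swing unseen. Your intensely bound domain may be on a plateau, or saturating the assay, all year. The other four fragments could rise each winter and you would still report no seasonality.

So you can't say yet. See whether the fragments track one another by correlating their normalised log signals across quarters, averaged over pairs and people. Agreement no better than that of background proteins is a warning, and individual plots should show the reason. If the domain stays flat above moving neighbours, repeat the seasonal comparison on the mean of all five log signals, with the domain left in.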